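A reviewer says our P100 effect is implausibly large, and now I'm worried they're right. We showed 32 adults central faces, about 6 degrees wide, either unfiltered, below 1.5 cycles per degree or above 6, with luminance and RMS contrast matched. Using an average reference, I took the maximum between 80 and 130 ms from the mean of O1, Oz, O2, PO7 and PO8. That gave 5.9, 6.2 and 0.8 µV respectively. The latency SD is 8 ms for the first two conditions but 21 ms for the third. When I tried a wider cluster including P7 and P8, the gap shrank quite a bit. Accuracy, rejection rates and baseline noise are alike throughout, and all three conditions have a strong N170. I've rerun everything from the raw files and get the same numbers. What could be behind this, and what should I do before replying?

Most likely your numbers are right, but 0.8 µV isn't measuring a P100. A latency SD of 21 ms exceeds the roughly 14 ms expected from random picks in that window, so many maxima must lie near its edges.

1. The likeliest cause is overlap. Fine detail evokes an early occipital negativity that can turn O1, O2 and Oz negative, so dropping Oz alone may not help. Your cluster would then average opposite polarities in just that condition, explaining why adding P7 and P8 helps. This varies between labs, so plot each condition at each electrode, with scalp maps every 10 ms. A collapsed average can hide it. If PO7 and PO8 peak positively in every condition, remeasure all three there.
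2. The P100 may also peak after 130 ms, though high-pass faces don't always delay it. Histogram the latencies. A pile-up at 130 ms with waveforms still rising calls for a wider window, whereas overlap can put maxima at either edge. Try 60 to 140 ms for all conditions, extending it if needed, and take the highest local maximum before the N170.
3. The fine detail may be effectively weaker, since matching RMS contrast doesn't match visibility. Suspect this if the positivity is small everywhere, although your accuracy and N170 argue against it.

In your reply, show the waveforms and maps, keep the original analysis, and add the remeasured peaks and mean amplitudes for O1/Oz/O2 and PO7/PO8 separately, labelled as post hoc. Justify sites by polarity and shape, never effect size, as the high-pass P100 could end up smaller or larger than the others. Drop the third condition's peak latencies unless it has true peaks. If the components won't separate, describe a difference in early occipital response and topography instead of P100 suppression.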